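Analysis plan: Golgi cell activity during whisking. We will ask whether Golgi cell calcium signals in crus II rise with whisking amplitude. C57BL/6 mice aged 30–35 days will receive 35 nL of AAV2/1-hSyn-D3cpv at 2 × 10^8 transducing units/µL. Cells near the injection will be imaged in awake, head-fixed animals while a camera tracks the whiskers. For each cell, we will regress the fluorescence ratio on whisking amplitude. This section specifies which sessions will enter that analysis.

The conventional choice is to use sessions from three weeks onward, which here would miss the healthy period. Interneurons near this injection are ready by days 3–4, and their imaging window closes around day 6. Axons bleb 2–3 days later, and cells die within another 2–4 days. These observations are visual, leaving the fraction lost and the onset of functional decline unknown. We will therefore proceed as follows.

1. Pilot each batch in two or three mice at the working dose and two or three at a tenfold dilution. Inspect structural stacks for blebs and missing cells every 2–3 days, from day 3 until three days after our usual schedule would end.

2. Keep the three-week schedule if the working dose does no damage. If only the dilution stays healthy and is bright enough, adopt it.

3. Otherwise, inject 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus, and mount the cranial window 24 hours later. This postpones damage, extending imaging to about day 12. Both steps stay, since the delayed implantation may contribute.

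4. On that protocol, habituate mice before surgery, start imaging on days 3–4, and finish by day 10, or day 5 if mannitol is omitted. This timetable has yet to be tested. If a pilot of the chosen protocol shows earlier damage, finish 2–3 days before it appears.

5. Confirm responsiveness by averaging about 40 snout airpuffs. Mice must be awake, because anesthesia abolishes these responses.

6. Check that axons, including the baskets around Purkinje somata, remain free of blebs for 2–3 days after the last session. Brightness will not count as evidence of health.

The whisking regression will include only sessions recorded before the deadline, in responsive fields that pass this final structural check.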